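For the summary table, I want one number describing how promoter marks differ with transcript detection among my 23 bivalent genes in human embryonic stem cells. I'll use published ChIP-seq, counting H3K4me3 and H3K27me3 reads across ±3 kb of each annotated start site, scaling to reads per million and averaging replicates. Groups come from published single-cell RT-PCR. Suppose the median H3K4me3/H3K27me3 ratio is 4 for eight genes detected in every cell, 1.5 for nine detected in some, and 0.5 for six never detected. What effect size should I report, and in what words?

Your natural comparison is between the two extreme groups, so the question is whether anything could manufacture the gap between 4 and 0.5.

Seen from the promoter, the marks occupy different territory. H3K4me3 sits within roughly a kilobase or two of the start site, while H3K27me3 can spread well beyond your window. Counting across ±3 kb therefore captures most of one and only part of the other. However, every gene gets the same window, and you are measuring the local balance. Common factors from antibody efficiency and library scaling cancel between groups. Window placement would have to distort one group several times more than another to explain your result, which is unlikely, and clipping broader H3K27me3 domains at silent genes would tend to shrink the contrast. These factors do mean that a ratio of 1 does not signify equal amounts of the marks.

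The cells also have different histories. A cell used for ChIP is typically fixed or chilled promptly, whereas one used for RT-PCR is separated from its neighbours and waits to be picked. Over those minutes it may induce stress genes and lose short-lived messages, but most transcripts last hours. Handling or dropout could move a borderline gene into the adjacent group, but would hardly turn one present in every cell into one never detected. Your word "detection" already allows for that.

Report an eightfold difference in median ratio, equivalent to 3 log2 units. You could write: "Among 23 bivalent genes, the median promoter H3K4me3/H3K27me3 read ratio (±3 kb) was eightfold higher for genes detected in every cell than for genes never detected (4 versus 0.5; n = 8 and 6), with genes detected in some cells intermediate (1.5; n = 9)." This describes an association across genes, without implying which mark changes or that the marks cause the expression difference.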